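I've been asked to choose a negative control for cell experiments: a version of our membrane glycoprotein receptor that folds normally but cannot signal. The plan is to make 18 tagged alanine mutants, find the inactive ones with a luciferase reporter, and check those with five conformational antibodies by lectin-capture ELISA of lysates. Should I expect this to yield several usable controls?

The two halves of "folded but inactive" will be measured on differently treated material, one in place and one extracted. Whenever preparation can alter or sort a sample, two such readings may describe different populations, and combining them can suggest a molecule that doesn't exist.

My reporter sees receptor in membranes, while my antibodies see whatever dissolves and binds lectin. That ELISA can pass mutants that look globally misfolded in cells. The reason is unknown and the evidence slim, but by choosing inactive mutants I could be enriching for exactly those cases. So I may get several apparent winners, and fewer real ones. We could end up using a structurally damaged receptor as our supposedly intact control.

I can't certify the fold from retained lysate binding. Every candidate that passes will also go through flow cytometry on fixed, permeabilized cells, with the same antibodies titrated into the linear range. I'll drop any expressing below about 40% of wild type, and any with all five antibodies below 50% in either format. From those that bind well in both, I'll choose one that also reaches the cell surface normally.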